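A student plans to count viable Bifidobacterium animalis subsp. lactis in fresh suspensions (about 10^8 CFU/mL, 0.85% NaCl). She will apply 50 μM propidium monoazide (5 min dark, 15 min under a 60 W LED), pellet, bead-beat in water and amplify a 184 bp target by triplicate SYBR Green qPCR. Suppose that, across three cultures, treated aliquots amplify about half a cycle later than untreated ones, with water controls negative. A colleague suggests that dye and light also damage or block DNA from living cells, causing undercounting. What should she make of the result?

Your colleague's mechanism is possible, since some propidium monoazide can enter living cells, but your comparison already limits how much it could matter. At near-ideal PCR efficiency, half a cycle means about 1.4-fold less template, or 0.15 log. Even if that whole loss came from living cells, you would undercount by only about 30%. A tenfold undercount would need a delay of more than three cycles.

The true penalty is probably smaller. An intact Gram-positive cell excludes the dye well, 50 μM is an ordinary dose, and visible LED light does little to a short DNA target provided the tubes stay cool. Fresh cultures also contain some dead cells and free DNA, whose signal the dye is supposed to remove. Carryover into the PCR is unlikely to add much, because illumination inactivates free dye and pelleting removes most of it before lysis.

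I would read this as a largely intact population with little interference from the treatment, and go ahead. The shift is too small to assign confidently to dead cells or dye effects, so don't correct for it. Treat your plate-counted standards the same way, and confirm that heat-killed cells show a large delay.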